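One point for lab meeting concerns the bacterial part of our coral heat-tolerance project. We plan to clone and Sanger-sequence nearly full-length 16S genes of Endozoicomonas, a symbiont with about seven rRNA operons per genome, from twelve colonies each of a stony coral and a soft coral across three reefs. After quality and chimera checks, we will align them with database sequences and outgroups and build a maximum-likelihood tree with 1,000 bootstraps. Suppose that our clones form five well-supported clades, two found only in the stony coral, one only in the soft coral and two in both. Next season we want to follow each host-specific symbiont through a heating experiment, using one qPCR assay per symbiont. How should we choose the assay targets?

The tree suggests three assays, one for each host-specific clade, but that assumes each clade represents a separate organism. Each clone samples one operon, and each genome contributes about seven.

Polymerase and sequencing errors should introduce only a few scattered changes per clone, so they are unlikely to create clades recurring across colonies. Chimeras have been screened. Sampling three reefs also makes a purely local association less likely, provided both hosts were collected at each.

Variation within genomes survives these checks. A 1% difference between operons amounts to about fifteen positions in 1,500 bases, ample for strong bootstrap support. Gene conversion homogenizes copies, but where divergence outpaces it, one bacterium occupies several branches. On the limited experimental evidence available, Endozoicomonas genomes can carry appreciably different 16S copies. The two stony-coral clades could therefore be one symbiont, and a host-specific clade could even be a variant operon in a bacterium whose other copies fall in a shared clade.

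The heating experiment would not expose this mistake by itself. A genome with five copies of one type and two of another would produce two parallel curves, readily interpreted as two symbionts with the same heat response and a 2.5-fold difference in abundance. Existing clone counts offer little protection either. With twenty clones per colony, a variant carried on one operon in seven is missed about 5% of the time even in a pure population, and much more often in a mixture. A constant ratio across colonies would suggest linkage without proving it.

Five gene clades thus do not establish the number of symbionts. Hidden linkage is a real risk, though not a demonstrated one. Before ordering primers, obtain long-read genomes from isolates or bacteria-enriched material from both corals, and assign the cloned variants to them. Then design one assay per distinct host-specific genome against a discriminating single-copy protein-coding gene, confirming its host restriction on the existing colony DNA. The number of assays should follow from those genomes and may well be fewer than three.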